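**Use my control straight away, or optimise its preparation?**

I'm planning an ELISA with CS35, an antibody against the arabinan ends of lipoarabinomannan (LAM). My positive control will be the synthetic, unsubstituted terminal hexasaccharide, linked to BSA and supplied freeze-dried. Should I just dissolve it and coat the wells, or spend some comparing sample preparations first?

**Best answer**

With a single recognition site, it's sensible to ask whether anything covers it, since covered targets read low. Amyloid fibrils grown with an amphipol polymer barely light up their reporter dye, possibly because polymer blocks its binding grooves.

That kind of error requires something to be in the way. On natural LAM it's probably succinate and other esters, and removing them with base makes an antibody sandwich saturate at much lower concentration. Your sugar is unsubstituted, so it has no such esters to remove.

Take the first option. Dissolve the conjugate, coat a dilution series, block, and run your usual ELISA.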